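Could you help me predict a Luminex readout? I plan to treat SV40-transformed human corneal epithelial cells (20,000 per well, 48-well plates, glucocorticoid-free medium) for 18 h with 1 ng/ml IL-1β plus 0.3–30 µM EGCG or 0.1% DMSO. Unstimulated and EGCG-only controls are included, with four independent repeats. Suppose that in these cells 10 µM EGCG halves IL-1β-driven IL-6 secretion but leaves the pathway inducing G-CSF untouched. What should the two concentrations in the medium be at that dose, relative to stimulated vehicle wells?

A cell in these wells meets IL-1β and EGCG at about the same time. Within minutes its IL-1 receptors activate NF-κB and the MAP kinases, cytokine transcripts rise over the next few hours, and secreted protein accumulates until collection. There is no glucocorticoid to blunt this response, and the cell experiences the same low DMSO exposure as its vehicle counterpart.

The main question is whether it stays healthy throughout. EGCG oxidizes in warm culture medium and generates hydrogen peroxide, so a cell already handling an inflammatory signal could be injured and secrete less of everything. To halve output by this route, about half the secretory capacity would have to be lost early in the incubation. However, 10 µM EGCG should yield roughly micromolar to low tens of micromolar peroxide, released gradually and cleared by cellular catalase and peroxidases. IL-1β at 1 ng/ml is ordinarily an activating dose for these cells. Substantial killing is therefore unlikely, although injury is more plausible at 30 µM. A viability reading in stimulated, EGCG-treated wells would confirm this.

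The same oxidation means that the cell sees less intact EGCG as the hours pass, and might recover before collection. That could matter if the halving described only a brief initial effect, but it is stipulated for secretion at this applied dose. The 18 h medium records cumulative output, so the cell need not still be inhibited when it is sampled.

At 10 µM EGCG, IL-6 should be about 50% of the stimulated vehicle concentration, and G-CSF should remain at about 100%. If only the induced portion of IL-6 is halved, basal secretion will lift the figure slightly: a tenfold induction, for example, would give 55% before baseline subtraction. The preserved G-CSF would itself argue against general toxicity as the cause of the lower IL-6.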